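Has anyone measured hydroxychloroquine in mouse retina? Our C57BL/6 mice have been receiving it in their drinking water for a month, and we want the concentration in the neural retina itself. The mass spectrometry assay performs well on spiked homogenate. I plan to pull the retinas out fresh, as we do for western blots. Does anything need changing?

Your result could be severalfold too high, because this drug accumulates in melanin and fresh retinas carry pigment with them. Borrow the rat procedure: take any fluids before removing the eye, fix it in 10% neutral buffered formalin for 90 minutes at room temperature, then peel away the stiffened retina.

Smaller eyes may need different timing, so inspect sections for clean separation. Losses appear modest in pigmented rats, but that may not transfer to mice. Check by assaying the whole posterior eye wall from one fixed and one fresh eye per mouse.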